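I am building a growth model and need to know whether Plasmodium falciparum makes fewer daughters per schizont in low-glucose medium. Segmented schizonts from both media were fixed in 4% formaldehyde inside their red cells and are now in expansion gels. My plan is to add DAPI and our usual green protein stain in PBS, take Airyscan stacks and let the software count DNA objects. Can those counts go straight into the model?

Those counts could run low because touching nuclei merge, hiding or mimicking a glucose effect. Counterstain with 10 µg/mL DyLight 488 NHS ester made up in 3% bovine serum albumin (BSA) in PBS. With BSA in the dye mixture, you get nuclear, parasite and red cell outlines, whereas PBS alone emphasises dense organelles, even after blocking. Subtract this channel from DAPI, threshold automatically and count the 3D surfaces. The improvement is unquantified, so check schizonts from each medium by eye for mergers, splits and eroded nuclei before fitting your model.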